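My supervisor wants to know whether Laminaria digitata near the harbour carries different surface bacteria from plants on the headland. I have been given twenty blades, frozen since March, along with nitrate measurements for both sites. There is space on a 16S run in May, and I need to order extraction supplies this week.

I need intact bacteria with little kelp attached. Swabs damage host cells, and bead-beating kits can compound the resulting chloroplast carryover. So I'll order BFR Peroxyvir, whose detergents and enzymes loosen biofilm, and use it at 1% in sterile phosphate-buffered saline. Thawed pieces get two hours at 180 rpm and 25 °C. After clearing at 300 × g for 15 minutes, I'll pellet the supernatant's cells at 10,000 × g for 10 minutes at 4 °C. I'll try QIAamp Fast DNA Stool and judge it by undiluted amplification, because removing kelp's inhibitors outweighs yield.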